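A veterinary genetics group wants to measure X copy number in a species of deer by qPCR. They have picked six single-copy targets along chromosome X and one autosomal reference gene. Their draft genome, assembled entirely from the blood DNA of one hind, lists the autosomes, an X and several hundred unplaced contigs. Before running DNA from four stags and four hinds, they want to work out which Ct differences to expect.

A Ct value arises because the template doubles each cycle until its signal crosses a threshold. At ideal efficiency, Ct = constant − log2(starting copies), and subtracting the autosomal reference Ct removes differences in DNA input. It follows that:

Normalised female Ct − normalised male Ct = −log2(female copies / male copies).

An X-specific target has a ratio of 2:1, so females cross one cycle earlier. A pseudoautosomal target has 2:2, so the sexes match.

A third ratio, 0:1, becomes possible when a reference is built from a male. His Y reads can be assembled into the X or an autosome, producing targets that females lack. Such a reference calls for comparing local read depth between the sexes before believing its labels.

This genome came entirely from a hind, so there were no Y reads to misplace, and that check is unnecessary. The group should go ahead with the usual two predictions. After verifying primer efficiency and specificity, they can read a one-cycle female lead as X-specific and equal values as pseudoautosomal.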